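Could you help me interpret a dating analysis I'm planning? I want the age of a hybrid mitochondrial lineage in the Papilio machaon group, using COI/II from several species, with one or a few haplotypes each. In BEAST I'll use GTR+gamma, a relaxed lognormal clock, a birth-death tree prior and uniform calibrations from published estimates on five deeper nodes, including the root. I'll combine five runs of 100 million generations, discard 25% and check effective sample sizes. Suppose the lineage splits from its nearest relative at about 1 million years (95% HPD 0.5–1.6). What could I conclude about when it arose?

The birth-death prior influences branching times, so could it be setting your date? That is most likely with scant calibration or dense sampling within species. You have five calibrated nodes, informative COI/II sequences and few haplotypes per species, so another reasonable speciation prior should shift the estimate little compared with your threefold interval.

Assuming the runs converge, you can conclude that this mitochondrial lineage separated from its nearest sampled relative in the Pleistocene, about 1 million years ago (0.5–1.6), given the published calibrations. If that relative represents the maternal parent, this is an approximate maximum age for the hybridisation, since the haplotypes could have diverged before the cross occurred.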